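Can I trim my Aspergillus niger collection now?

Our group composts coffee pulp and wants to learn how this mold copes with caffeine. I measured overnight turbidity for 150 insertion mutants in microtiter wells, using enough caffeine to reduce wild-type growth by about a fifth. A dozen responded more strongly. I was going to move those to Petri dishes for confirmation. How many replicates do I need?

Use three independent replicates, but plate all 150. Confirming only the dozen removes false positives and cannot recover anything the reader missed. Such misses occur with furfural in Neurospora, where a mutant with ordinary liquid curves can be obviously sensitive on solid medium. Their frequency is unknown, and comparing your two hit lists will show whether caffeine poses the same problem.

Your dose is also gentle. Titrate wild type in each format, then use zero, a moderate dose and a harsh one on a single carbon source.

Inoculate dishes equally, with wild type in every batch, and follow colony radius for days. Record the wait before growth separately from the later slope. Calculate (mutant slope with caffeine/without) ÷ (wild-type slope with caffeine/without), looking for values under one.

In the wells, treat extra lag and loss of final turbidity as distinct results. Retain any mutant that is consistently worse than the wild-type range on anything. Then count early germination and complement it under the conditions where it struggled.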